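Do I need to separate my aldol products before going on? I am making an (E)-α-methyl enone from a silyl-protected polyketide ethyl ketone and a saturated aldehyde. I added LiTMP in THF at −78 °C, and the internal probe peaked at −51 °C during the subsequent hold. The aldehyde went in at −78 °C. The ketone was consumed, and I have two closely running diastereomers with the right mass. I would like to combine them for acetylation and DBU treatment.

Yes, combine them. Pooled adducts become a concern when a complex ketone's LiTMP enolate has warmed above −30 °C, because the later elimination can then give about a quarter Z alkene. Your solution reached only −51 °C, measured internally, so that cause is absent. Diastereomers formed under these cold conditions can go forward together, and a difficult separation would only cost material.

Treat the mixture in THF with 4 equivalents of acetic anhydride and 5 equivalents of DMAP at 0 °C. After 30 minutes, add pH 7 buffer and purify the acetates. Stir those overnight at room temperature with 35 equivalents of DBU in THF, then quench with the same buffer and purify again. A reasonable expectation is 60–65% from the ketone, with high E selectivity.

Characterize the enone as you normally would. Look for the E β-vinyl proton near δ 6.6 in the crude spectrum, and support the assignment with an NOE from the α-methyl group to the γ-protons. Nothing you describe calls for repeating the coupling.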